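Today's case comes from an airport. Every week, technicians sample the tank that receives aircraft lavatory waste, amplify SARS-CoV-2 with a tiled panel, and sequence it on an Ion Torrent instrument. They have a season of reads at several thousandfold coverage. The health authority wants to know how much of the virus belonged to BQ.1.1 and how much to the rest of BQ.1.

The usual analysis fits one mutation barcode per lineage, but passengers shed genomes that have moved on from their lineage's root. If some BQ.1 genomes share a mutation with BQ.1.1, the fit can credit the wrong lineage. Changing instruments or sequencing deeper preserves that mismatch, and every bootstrap replicate inherits it.

So fit individual genomes, called haplotypes, first. Give WEPP the reads, primer positions, reference and a complete, lineage-labeled mutation-annotated tree for that season, including inferred ancestors. It places reads by parsimony, selects well-supported candidates, and finds proportions that minimize the depth-weighted absolute differences between observed and predicted allele frequencies. It then merges rare candidates, adds close neighbors and refits. Only afterward do you sum into two nonoverlapping groups, counting aliased descendants. If indistinguishable haplotypes fall in both groups, report their combined share.

Evidence for this instrument is thin, and travelers may carry diversity the tree lacks. Test your split by simulating known mixtures of real genomes with your platform's error profile.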